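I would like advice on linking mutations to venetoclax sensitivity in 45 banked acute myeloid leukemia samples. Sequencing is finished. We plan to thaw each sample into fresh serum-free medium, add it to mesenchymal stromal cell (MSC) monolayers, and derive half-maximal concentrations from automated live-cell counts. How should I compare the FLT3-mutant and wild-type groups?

Protect the potency estimates first. Primary leukemia cells added in fresh medium can detach the stroma, creating mixed clumps that cannot be counted. The resulting errors could hide a genetic association or mimic one.

Switch separate MSC dishes, at about 70% confluence, to serum-free screening medium after a PBS rinse. Three days later, centrifuge that medium and immediately suspend the thawed blasts in the undiluted supernatant. Add one volume to the two volumes already covering MSC seeded the previous day in fresh screening medium. Dose after 24 hours and image 72 hours later.

Do this for every patient, since aliquots of one sample can behave differently. Inspect for holes and clumps before dosing and at readout, and repeat strongly detached screens. The benefit is of uncertain size, so run several samples in both media and confirm that potencies agree wherever both layers hold.

Then compare log half-maximal concentrations between genotypes, using one value per patient and accounting for batch. Report the difference, its confidence interval and the failed screens in each group.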